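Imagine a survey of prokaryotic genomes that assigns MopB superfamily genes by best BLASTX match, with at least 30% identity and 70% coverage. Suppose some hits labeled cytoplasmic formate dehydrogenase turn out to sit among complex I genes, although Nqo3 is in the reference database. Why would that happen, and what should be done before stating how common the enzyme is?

Align every hit, including top scorers, and check the metal ligand position for cysteine or selenocysteine, allowing in-frame UGA as a candidate. Apparent Nqo3/NuoG subunits lacking that ligand can be counted as formate dehydrogenase even with Nqo3 in the database. The evidence is limited, and neither the frequency nor the cause is settled. Possibly the shared fold and iron-sulfur domains outweigh one missing residue, though some apparent failures may be misaligned or mistranslated enzymes. Exclude ligand-lacking hits beside nuo genes, try broader references, and recount before reporting.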